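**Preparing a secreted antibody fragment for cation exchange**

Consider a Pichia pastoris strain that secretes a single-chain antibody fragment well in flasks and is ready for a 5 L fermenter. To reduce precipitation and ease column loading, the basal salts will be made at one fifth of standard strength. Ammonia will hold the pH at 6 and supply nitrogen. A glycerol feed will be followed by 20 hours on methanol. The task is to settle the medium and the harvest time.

Add about 5 g/L ammonium chloride before adjusting the pH and inoculating. Ammonia control alone falls short because the starting ammonium comes from neutralizing phosphoric acid. Diluting that acid cuts the reserve from roughly 350 to 70 mM, and a controller that senses only acidity may not maintain it. The supplement adds nearly 100 mM.

Without it, proteolysis can begin abruptly and destroy all the secreted fragment between daily samples. Nothing added afterward will bring that product back.

From the glycerol feed onward, measure ammonium and save supernatant every few hours, adding more ammonium early if it heads toward depletion. Use reducing gels, because disulfide bonds can hold cleaved pieces together, and harvest when intact fragment is most abundant. If degradation continues with ample ammonium, try shorter induction and lower biomass. Allow for about 12 mS/cm of extra initial conductivity by diluting or diafiltering before the column.

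The dose rests on limited process experience, and nitrogen starvation is an unproven explanation, so let your pilot time course confirm that it suits your protein.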